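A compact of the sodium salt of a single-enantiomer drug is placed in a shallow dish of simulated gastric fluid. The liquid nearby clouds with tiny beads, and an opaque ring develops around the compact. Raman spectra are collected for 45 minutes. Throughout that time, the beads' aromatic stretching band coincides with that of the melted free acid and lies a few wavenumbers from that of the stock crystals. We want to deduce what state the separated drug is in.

Start with how the signal arises. After background subtraction, a spectrum is approximately

S(ν) = aA(ν) + cC(ν) + sT(ν) + uU(ν),

where A, C, T and U are the spectra of amorphous drug, stock crystal, salt and any unmeasured polymorph, and the lowercase letters are their contributions. If U ≈ A near the chosen band, that band determines only a + u. Complete crystallization into U could leave it unchanged. Shape cannot separate the terms either, because crystals can inherit a droplet's outline.

We therefore need a signal that depends on order. Second harmonic generation vanishes in amorphous bulk but is allowed in enantiopure crystals. Look for a narrow peak at half the excitation wavelength, rotating the polarization because orientation can suppress it. Salt may contribute too, so overlay a Raman image. Polarized microscopy or diffraction can substitute.

The contributions vary with position and time, so measure the compact, cloud and ring separately, repeatedly and wet, while tracking pH. U may differ from A elsewhere, so compare whole spectra, including 2850–3100 cm⁻¹.

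Assign "amorphous" only where everything matches the melt and no order appears. Evidence on how commonly U mimics A is thin, so repeat the run and check suspects by powder diffraction, bearing in mind that drying can transform them.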